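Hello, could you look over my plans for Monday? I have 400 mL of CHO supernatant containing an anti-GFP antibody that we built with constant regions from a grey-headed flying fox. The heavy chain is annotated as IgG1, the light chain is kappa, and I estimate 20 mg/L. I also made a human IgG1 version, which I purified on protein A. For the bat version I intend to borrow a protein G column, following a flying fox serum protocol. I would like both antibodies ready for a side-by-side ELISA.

Before borrowing anything, align your bat Fc with human IgG1 and compare the residues that contact proteins A and G at the CH2–CH3 junction. If the protein A footprint is largely conserved, even with a few substitutions, try protein A first.

Your protocol describes serum, where several subclasses may contribute, and you have made only one. Recombinant IgG1 from the black flying fox can be purified on protein A despite the serum preference for G. For your species, binding is a prediction that you will need to check. It is worth checking, because protein G generally takes a harsher elution, around pH 2.7.

1. Confirm the IgG1 annotation while you have the alignment open.
2. Clarify the supernatant and set a little aside. Load 50 mL, which should contain about 1 mg, onto fresh protein A resin with ample capacity, so that no human antibody carries over. Collect everything that passes through.
3. Wash using 25 mM Tris, 25 mM NaCl, pH 7.4, then elute using 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Neutralise the fractions as they arrive and exchange them into PBS.
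4. Compare equivalent proportions of load, flow-through and eluate, following the heavy chain. Cells often secrete extra light chain, which can make good capture look poor. If the heavy chain has moved into the eluate, process the rest. If substantial intact antibody is unbound, borrow the protein G column.
5. Run both antibodies on a reducing gel and by size exclusion. Expect bands near 50 and 25 kDa, possibly slightly shifted between species, and closely matching peaks.
6. Coat wells directly with the bat antibody to check that your secondary recognises it, then run the GFP ELISA.

If the bat curve has a lower plateau or somewhat weaker apparent affinity, do not conclude that purification harmed it. Using different secondaries for the two species could produce that difference.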